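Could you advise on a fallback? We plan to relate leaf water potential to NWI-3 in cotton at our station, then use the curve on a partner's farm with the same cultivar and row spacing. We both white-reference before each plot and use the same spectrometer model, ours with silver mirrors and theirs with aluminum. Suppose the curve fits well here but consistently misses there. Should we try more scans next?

Your curve's fit would be judged entirely within one measuring setup, then relied on in another. Whatever stays constant during fitting adds nothing to the scatter, so the curve looks more portable than it is. Vaccine researchers meet this when rabbit cohorts given an identical vaccine yield antibodies of different potency, for unknown reasons. Replication within a cohort can't expose that, so they run their comparator concurrently.

Your two spectrometers are the cohorts. If theirs reads relatively high at 970 nm, their cotton will look too dry, and if low, too wet. More scans would only sharpen the wrong value, and you might abandon a sound curve.

Units of one model with different mirrors or gratings can give offset water indices despite white referencing. The evidence is limited and comes from wheat, so test it in cotton by bringing the instruments together. Read the same watered and stressed plots simultaneously, matching height, field of view, panel and smoothing. Plot your value minus theirs against the pair's mean. If that is flat, add the mean difference to their readings; if it slopes, fit a Deming regression, which allows error in both. Check that corrected differences center on zero on another day, then retry the curve with their values on your scale.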